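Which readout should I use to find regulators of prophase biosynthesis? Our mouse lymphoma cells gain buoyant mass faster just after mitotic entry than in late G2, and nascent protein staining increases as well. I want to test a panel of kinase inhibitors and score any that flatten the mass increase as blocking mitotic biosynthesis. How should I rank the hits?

Validate that readout before ranking anything, or you may select swelling regulators. Mitotic swelling can add solute mass, even while protein synthesis independently rises. Weigh cells with and without EIPA, trying 10 µM first, and confirm that swelling stops while G2 growth continues. Crucially, check that EIPA leaves prophase translation unchanged. If it does and the extra gain disappears, that gain is swelling-associated, so rank hits by a direct translation assay. If translation falls too, the test is inconclusive. This control is not widely validated, so run it on your own cells.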